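Imaging fluorescent lamins is meant to reveal whether mutations stop them assembling into the lining of the nucleus. Many lamins also have a lipid anchor, however, which can keep a defective protein properly positioned. The informative comparison tests each mutant with and without that anchor.

The adhesion protein vinculin poses a related problem. Two internal contacts keep it shut, and weakening one leaves it unable to form droplets with its partner talin. Both must be disrupted. In each case, two supports maintain one state, so testing either singly undersells it.

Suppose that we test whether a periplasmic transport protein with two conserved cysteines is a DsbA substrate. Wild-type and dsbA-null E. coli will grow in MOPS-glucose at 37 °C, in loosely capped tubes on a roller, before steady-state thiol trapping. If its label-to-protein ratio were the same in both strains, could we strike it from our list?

The state being maintained here is oxidation. Deleting DsbA removes one support, but rolling supplies oxygen, which probably oxidizes some proteins directly and so covers the loss, as the anchor or remaining contact does. We might reject a true substrate. Equal labeling in equally aerated cultures cannot exclude dependence on DsbA, so proceed as follows:

1. Inoculate both strains thinly in completely filled 15 mL screw-cap tubes and seal them. Run the roller pair alongside.
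2. Keep harvest tubes closed until spares reach OD600 0.4, or harvest sooner if growth is leveling off.
3. Immediately transfer 1.8 mL into 200 µL of ice-cold 100% (w/v) TCA.
4. Confirm that OmpA loses substantial label in the sealed mutant.
5. Retain the candidate if its wild-type ratio is reproducibly at least 1.5 times the mutant's within either condition.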